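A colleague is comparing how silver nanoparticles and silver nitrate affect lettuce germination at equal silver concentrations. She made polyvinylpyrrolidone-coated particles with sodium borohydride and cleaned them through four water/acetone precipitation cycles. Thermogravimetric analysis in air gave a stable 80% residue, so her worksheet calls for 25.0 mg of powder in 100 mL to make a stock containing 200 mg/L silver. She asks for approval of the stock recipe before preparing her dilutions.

The recipe should wait for a direct silver measurement, because 200 mg/L is the most this stock could contain. Spent borohydride becomes borate, and acetone can return that salt to the pellet during each cleaning cycle. Sodium borate then stays behind when the polymer burns. Counting it as silver would underdose the nanoparticle dishes and could make the particles seem milder than they are relative to silver nitrate. A shortfall of around a sixth is plausible, but there is little evidence on how much batches vary. She should proceed as follows.

1. Collect a powder diffraction pattern with copper radiation over about 5 to 90° 2θ. Inspect the region below the first silver peak, near 38°, for borates such as tincalconite.

2. Obtain the crystalline weight fractions by Rietveld refinement. These omit polymer and amorphous borate, and strong X-ray absorption can make silver's share read low.

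3. If the phases are silver and tincalconite, estimate the silver fraction as w = R × S / (S + 0.69T). R is her residue of 0.80, S and T are the respective phase fractions, and 0.69 is the share of tincalconite's mass left after dehydration.

4. Digest a weighed portion in nitric acid and measure silver by atomic absorption. This step matters most, since the doses should rest on it.

5. Divide 20.0 mg by the assayed fraction to get the powder mass for 100 mL. If the fraction were 0.68, for example, she would need 29.4 mg.

6. Compare the assay with 0.80. A match supports her original recipe, whereas a lower value warrants testing for boron and sodium.

If salt is present, she can remove it by ultrafiltration with water alone, which also keeps it away from the seeds. The purified material will need a fresh assay before she makes the stock.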